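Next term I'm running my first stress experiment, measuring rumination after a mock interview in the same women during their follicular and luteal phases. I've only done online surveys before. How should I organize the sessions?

First, reconsider interviewing each woman twice. A repeated interview may elicit almost no rumination, even weeks later and while stress still rises, and counterbalancing cannot restore it. One interview in a randomly assigned phase is safer, but needs about 64 women per phase for 80% power at d = 0.5.

Your version may hold up better, so to keep both visits, pilot both and check that rumination itself rises twice. Book two afternoon sessions at the same time of day, randomizing half to start in each phase. About 34 completers gives 80% power for a medium paired effect (d = 0.5) if both interviews work, so recruit around 50, and more if you expect a subtle difference. Prespecify a first-visit comparison as a fallback, though it will detect only large effects.

Choose women with regular cycles of about 25 to 35 days and no hormonal contraception, pregnancy or breastfeeding in the past three months. Have them message you when their period starts. Schedule the follicular visit on days 3 to 7 and the luteal visit 6 to 9 days after a positive home urine LH test, testing daily from about day 8. Confirm with progesterone if you can afford it. Otherwise, record the next period's start date, since counting forward alone often misclassifies phase.

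Allow 90 minutes per session. Start with consent and 20 minutes of rest, followed by baseline stress and state rumination ratings. Rate rumination again just before the task, since scores can drift down and hide a rise. Give five minutes to prepare and five to ten for a recorded interview before two neutral panelists who don't know her phase. Take another stress rating immediately, then leave her alone without her phone or reading material, because distraction interrupts rumination. Measure rumination at 10 and 30 minutes, using something like the Brief State Rumination Inventory, before any thanks or payment.

Keep the room, script and panel behavior constant, and counterbalance two comparable job scenarios. Save the full debrief for the last visit, with ethics approval and a plan for stopping if someone becomes distressed. Include visit number alongside phase in your analysis, and check each visit's rise against both baselines.

Scheduling will be the biggest change from surveys, as cycles give little notice. Reserve several flexible slots weekly, train a backup panelist and rehearse with three or four volunteers. Allow two to three cycles per woman, so recruit early and submit your ethics application now.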